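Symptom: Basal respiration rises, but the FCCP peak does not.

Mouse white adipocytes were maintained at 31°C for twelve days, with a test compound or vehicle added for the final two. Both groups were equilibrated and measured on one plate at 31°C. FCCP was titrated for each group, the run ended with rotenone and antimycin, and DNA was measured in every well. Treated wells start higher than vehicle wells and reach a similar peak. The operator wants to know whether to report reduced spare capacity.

This pattern can mislead when adipocytes that have spent days at 31°C are warmed to 37°C for the assay. Their basal elevation over warm-grown controls persists, but their higher maximum can be hidden, so they seem to have used up reserve without gaining capacity. Here, both groups were kept at 31°C and measured at 31°C. Neither was warmed, and the ordinary analysis applies without a second assay temperature.

1. Inspect the traces. Confirm that baselines are steady and that the injections worked, applying your usual exclusion rules equally to both groups.
2. Confirm from the titration that the FCCP dose gave each group its highest response. Too little or too much lowers the apparent maximum.
3. Take each well's rate after rotenone and antimycin as its nonmitochondrial background.
4. Subtract that background from the initial rate to obtain basal respiration, and from the highest FCCP rate to obtain maximal respiration.
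5. Calculate spare capacity for each well as maximal minus basal respiration.
6. Divide all three values by the well's DNA content, so that differences in cell number are not mistaken for effects on metabolism.
7. Average replicate wells within each cell preparation. Compare compound with vehicle across independent preparations, giving the difference and its confidence interval for each parameter.

If the corrected values still show a higher basal rate, a similar maximum and a smaller gap between them, report that the compound reduced spare capacity at 31°C. The treated cells are using a larger share of their available respiration at rest. State the culture and assay temperatures in the methods. Finding out why basal respiration rose is a separate question, and an oligomycin injection can help by distinguishing ATP-linked respiration from proton leak.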